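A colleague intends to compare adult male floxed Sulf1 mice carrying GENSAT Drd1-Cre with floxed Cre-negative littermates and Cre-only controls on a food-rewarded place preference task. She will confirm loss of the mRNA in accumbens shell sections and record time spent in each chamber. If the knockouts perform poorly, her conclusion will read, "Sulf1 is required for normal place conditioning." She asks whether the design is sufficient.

The design supports that conclusion. This cross does cause trouble when a phenotype is credited to D1 neurons alone, because in the adult male shell most D2 neurons also drop below the scoring threshold for Sulf1 mRNA. Anyone making that attribution must first show that D2 expression is preserved.

Her proposed sentence, though, names a gene and a behavior, with no cell type. It would hold whether the relevant loss lay in D1 neurons, D2 neurons or both. Showing that D2 cells are spared is therefore unnecessary, as is sorting them to examine their DNA.

What matters is the usual discipline of a knockout comparison. The floxed littermates provide the baseline, the Cre-only animals address effects of the transgene, and the sections confirm that expression has fallen. She should counterbalance the rewarded chamber, test blind to genotype, and check that movement and appetite do not explain any difference. I recommend running the experiment as designed and keeping the conclusion in its present words.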